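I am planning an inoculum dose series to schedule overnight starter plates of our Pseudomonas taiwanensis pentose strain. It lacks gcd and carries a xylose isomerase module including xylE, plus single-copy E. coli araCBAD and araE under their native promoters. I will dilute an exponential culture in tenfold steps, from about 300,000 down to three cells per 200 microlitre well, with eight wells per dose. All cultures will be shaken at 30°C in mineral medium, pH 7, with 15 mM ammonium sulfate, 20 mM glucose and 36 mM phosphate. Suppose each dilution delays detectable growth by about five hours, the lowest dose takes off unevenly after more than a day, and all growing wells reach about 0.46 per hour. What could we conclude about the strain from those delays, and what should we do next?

Longer waits at lower doses might suggest that your strain needs a minimum density to start growing, but dilution itself costs time. At 0.46 per hour, making up a tenfold deficit takes ln(10)/0.46 = 2.30/0.46 = 5.0 hours. That is your whole delay. The lowest dose is five steps below the highest, so it should appear 5 × 5 = 25 hours later.

Could a need for accumulated carbon dioxide or a shared iron chelator be hiding here? That should lengthen the intervals at low doses, yet yours stay constant. Could the pentose modules cause an induction delay? The cells are growing on glucose, so they do not need those pathways. Losing gcd removes periplasmic glucose oxidation but leaves direct uptake and phosphorylation, and any constant cost of the engineering is already included in the measured rate.

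Does uneven takeoff imply a slow subpopulation? With a mean of three cells, sampling alone gives a standard deviation of √3, or about 1.7 cells. Wells receiving one and six cells would be separated by ln(6)/0.46 = 3.9 hours, and a fraction exp(−3), about 5%, would receive none. Scatter of several hours and an occasional empty well therefore need no special biology.

I would read these results as ordinary exponential growth, with no evidence of an inoculum-dependent lag. A lag shared by all doses would not show in the spacing, but it is included in your observed detection times.

Go ahead and schedule the starters from those times, choosing the dose that is still exponential when you need it and allowing five hours per tenfold dilution. Use at least about 300 cells per well, where sampling variation is only 1/√300, or about 6%. I am confident this will give predictable starters in this glucose medium.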